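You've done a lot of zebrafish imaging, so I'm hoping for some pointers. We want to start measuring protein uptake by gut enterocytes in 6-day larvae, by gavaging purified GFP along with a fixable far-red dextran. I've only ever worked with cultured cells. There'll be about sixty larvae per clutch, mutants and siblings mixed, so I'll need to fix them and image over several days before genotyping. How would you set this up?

I'd fix after a short, timed chase, permeabilize and use dextran as the uptake reference. Lysosomal GFP can stay dark after fixation alone, possibly from residual acidity. Permeabilizing cannot restore digested protein, so GFP at best reports uptake minus degradation.

1. Pilot 30-minute, one-hour and three-hour chases in unfed wild types, choosing the earliest with clear uptake. Include ungavaged larvae for autofluorescence.

2. Anaesthetize in tricaine, position in 3% methylcellulose and gavage about 4 nL containing roughly 1 mg/mL each of GFP and 10 kDa dextran, plus 0.05% phenol red. Practise first, as the oesophagus tears easily.

3. Work in timed groups of ten. Fix in 4% methanol-free formaldehyde overnight at 4°C, wash in neutral PBS with 0.1% Triton, and store cold and dark in PBS at pH 7.4. The benefit of detergent is uncertain in larvae, so pilot with and without it, checking GFP brightness and dextran retention.

4. Mount laterally in 1% low-melt agarose made in PBS. Take confocal stacks of the lysosome-rich enterocytes in the posterior mid-intestine at constant settings, then transfer larvae to numbered wells for genotyping.

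5. Measure intracellular signal, excluding the lumen. Report both channels separately, because a general uptake defect could leave their ratio unchanged.

Expect about fifteen mutants per heterozygous incross before losses, so plan on three clutches. Test your PCR on fixed larvae beforehand, and reimage a few pilot larvae across days to check fading or brightening. If GFP is too faint, stain with anti-GFP or switch to mCherry, which tolerates acid, persists longer and also works live.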